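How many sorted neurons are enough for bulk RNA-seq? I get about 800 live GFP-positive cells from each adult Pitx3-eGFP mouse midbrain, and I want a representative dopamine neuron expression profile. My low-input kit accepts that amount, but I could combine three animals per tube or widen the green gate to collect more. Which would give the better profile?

Not every Pitx3-eGFP neuron is dopaminergic, and adult sorting tends to favour the group containing the exceptions. Cells low in Dat (Slc6a3) account for something like a tenth of the label in tissue, yet may outnumber the rest after isolation. About half of them lack dopamine machinery. Combining animals preserves that bias, and widening the gate cannot be trusted to fix it.

Put your effort into a second marker. Breed in a Dat-Cre-driven red reporter and accept only live, nucleated single cells that are double positive. Say in your methods that this misses Th-positive, Dat-low subtypes. If breeding is impossible, sequence index-sorted cells individually and total each animal's counts from clusters positive for Th, Slc18a2 and Slc6a3. A plain green pool should be called "Pitx3-expressing neurons".

To justify "representative", classify sorted cells one by one and compare them with GFP, TH and Slc6a3 counts in same-age sections spanning medial and lateral midbrain. Relative recovery is [s/(1−s)]/[t/(1−t)] for sorted share s and tissue share t. Use your tissue shares to weight subtype profiles, as my rough numbers have limited support.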